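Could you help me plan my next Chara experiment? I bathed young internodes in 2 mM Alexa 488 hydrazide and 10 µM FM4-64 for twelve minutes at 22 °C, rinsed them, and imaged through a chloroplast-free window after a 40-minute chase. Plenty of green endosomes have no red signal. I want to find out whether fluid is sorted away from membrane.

First give both dyes time to arrive. They may cross the wall at different rates, making your earliest vesicles single-coloured without any sorting.

Hold prechilled internodes in your usual mixture for 45 minutes on ice, where diffusion continues but endocytosis stops. Both dyes must be present throughout. Rinse cold, then run your 40-minute warm chase alongside cells stained your original way.

Score the fraction of green endosomes that are also red. If it approaches one, staining or detection probably explains your observation. If it stays low, load longer until it levels off and check red sensitivity before claiming sorting.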